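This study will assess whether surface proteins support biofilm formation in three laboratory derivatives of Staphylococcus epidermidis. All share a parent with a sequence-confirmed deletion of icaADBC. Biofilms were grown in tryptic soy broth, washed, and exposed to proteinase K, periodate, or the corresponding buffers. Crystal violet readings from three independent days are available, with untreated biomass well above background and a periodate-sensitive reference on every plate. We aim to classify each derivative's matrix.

Compare each proteinase K treatment with its own buffer control, calculating percentage removal as 100 × (1 − treated/control) from blank-corrected absorbances. Do the same for periodate. Average technical wells within each day, then report the mean and spread across days. Derivatives that detach with protease beyond replicate variation and resist periodate will be classified as protein-dependent and independent of poly-N-acetylglucosamine (PNAG).

That rule would be unsafe for strains able to make PNAG. Their biofilms can depend on both PNAG and protein yet survive periodate, even while the reference detaches. Not every lab observes this, so anyone extending this plan to such strains should check by running the PNAG-cleaving enzyme dispersin B alongside periodate.

Here, every derivative lacks the genes for PNAG synthesis. Periodate resistance therefore cannot conceal PNAG dependence, and the analysis will proceed with the two existing treatments.

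Any removal by periodate will be reported as possible involvement of another carbohydrate, bearing in mind that the reagent is nonspecific. A derivative that responds to neither treatment will remain unresolved.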